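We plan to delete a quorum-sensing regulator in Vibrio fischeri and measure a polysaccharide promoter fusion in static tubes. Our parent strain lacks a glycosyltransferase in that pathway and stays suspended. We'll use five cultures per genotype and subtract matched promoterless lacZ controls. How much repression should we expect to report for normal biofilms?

**Best answer:** Stray reporter activity is the usual worry, but your promoterless controls cover it. The harder issue is using a modified stock to represent a normal one, since its own contribution gets attributed to your manipulation. In flies, a stock used merely to drive transgenes in glia can itself stall nerve-muscle junction breakdown, for unknown reasons, inflating the apparent role of glia.

Your missing glycosyltransferase could likewise inflate the regulator's role. You might see about twofold repression where normal biofilms have almost none, although evidence for this covers only one regulator and promoter.

To find your own answer, add the matrix-intact parent and its regulator mutant, and assay all four strains together without shaking. Homogenise whole cultures and check agreement between aliquots. Report fold and absolute changes for each background, quoting only the intact pair's result for normal biofilms.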